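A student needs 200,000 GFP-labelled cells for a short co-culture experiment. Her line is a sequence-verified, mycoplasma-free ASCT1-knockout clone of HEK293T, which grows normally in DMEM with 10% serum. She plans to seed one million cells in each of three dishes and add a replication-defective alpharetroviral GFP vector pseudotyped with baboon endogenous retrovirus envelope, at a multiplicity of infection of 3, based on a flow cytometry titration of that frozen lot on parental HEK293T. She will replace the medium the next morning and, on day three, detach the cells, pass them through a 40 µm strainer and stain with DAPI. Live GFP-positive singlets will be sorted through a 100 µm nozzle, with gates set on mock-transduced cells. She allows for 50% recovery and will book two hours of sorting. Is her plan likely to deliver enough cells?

The titre was measured on parental cells, so the first question is whether it carries over to the knockout. A receptor defect could leave her with healthy cultures, clean mock gates and almost nothing green to sort. ASCT1 is indeed a receptor for the baboon endogenous retrovirus envelope, but this envelope also uses human ASCT2, which HEK293T cells express well. Removing ASCT1 should therefore leave an effective entry route. The clone could have independently lost ASCT2, but nothing suggests that it has, and a modest drop in susceptibility is the most I would expect.

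The vector itself raises little concern. Alpharetroviral vectors transduce dividing human cells efficiently when suitably pseudotyped, and her clone grows normally. The titration used the same frozen lot and measured GFP expression, so it already accounts for freezing losses and promoter activity in this background. Three days is normally ample for integration and fluorescence. Some versions of this envelope cause cell fusion, but that mainly troubles producer cells, which express it continuously. Her cells receive only the envelope on incoming particles, and the strainer and singlet gate should remove occasional fused cells.

The numbers leave plenty of room for error. At 50% recovery, she needs 400,000 live GFP-positive singlets. A multiplicity of 3 would ideally transduce about 95% of cells, although real values are often lower. As a rough estimate, three million seeded cells should become at least ten million by day three, so only about 4% would need to qualify. Even a tenfold fall in effective titre would leave roughly a quarter positive. At a rough rate of 2,000 events per second through the 100 µm nozzle, that would still mean only minutes of collection, well within her booking.

I am fairly confident that her plan will deliver enough cells. The risk of a shortfall is low because ASCT2 remains available and the starting cell number is generous, so she should go ahead as planned.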